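How much of a result belongs to the method used to obtain it? Heart tissue can be engineered to make a sensor that glows on binding calcium. That sensor also strengthens tissue carrying a mutation in the calcium regulator phospholamban, probably by reducing stress, so the mutant's weakness is underestimated.

Heart cells can also be driven electrically so that all are recorded at one rate. Doing so can obscure inherited differences in the length of each electrical beat, probably because the cells lose the time to drift to different starting voltages. The mechanisms differ, but both tools act on a system while it works.

**Exercise**

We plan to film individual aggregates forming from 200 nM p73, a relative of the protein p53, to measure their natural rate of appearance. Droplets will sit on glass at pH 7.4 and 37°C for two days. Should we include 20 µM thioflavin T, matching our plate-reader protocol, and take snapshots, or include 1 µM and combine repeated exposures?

**Solution**

Either way, the measuring tool touches the process throughout and may redirect it. The dye stands where the sensor or stimulus stood, and aggregate formation replaces the heartbeat.

The likely direction comes from p53. When that protein is dilute, 10 to 20 µM thioflavin T suppresses its aggregation, possibly by binding assembling species, while 1 µM has no significant effect. For p73 this is only a suspicion, but if it holds, the first option would report an inhibited rate as natural.

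Dye present during assembly should be kept as low as detection permits, so begin with the second option. Average about 50 frames of 50 ms, and bandpass filter to locate particles. Then test the suspicion by growing p73 with 0, 0.5, 1, 5, 10 and 20 µM dye. Give all reactions the same final concentration at the endpoint, so that staining differences cannot mask inhibition. Choose the lowest dose that allows filming and matches dye-free growth in aggregate count, area and intensity.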